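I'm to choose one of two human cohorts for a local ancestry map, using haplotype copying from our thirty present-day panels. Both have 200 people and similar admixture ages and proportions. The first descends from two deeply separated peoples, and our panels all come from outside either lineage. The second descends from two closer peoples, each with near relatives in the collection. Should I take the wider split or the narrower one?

In neither cohort will I observe the groups I'm trying to separate. When a classification rests on stand-ins, a stand-in that resembles both classes equally casts no useful vote, however unlike the classes are.

Here the stand-ins are the panels, and for the first cohort they may all lie about equally far from both sources. Choosing it for its divergence, I'd probably overestimate what can be resolved and pass over the better map.

Across real populations, source Fst can tell me next to nothing about expected accuracy. Panel contrast, Rst, is a better indicator, though a modest one. So I favour the second cohort, and will check with a preliminary fit of each.

I'll assign segments to their most probable ancestry, then estimate Weir–Cockerham Fst (F) from each reconstructed source, a and b, to every panel p, using site-specific counts. Rst is the mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). There's no established cutoff, so I'll compare the two values on the same thirty panels, alongside expected accuracy. If the first fit looks confident despite a much lower Rst, I'll suspect overconfidence. If the second has the higher Rst and reasonable expected accuracy, I'll map that cohort.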